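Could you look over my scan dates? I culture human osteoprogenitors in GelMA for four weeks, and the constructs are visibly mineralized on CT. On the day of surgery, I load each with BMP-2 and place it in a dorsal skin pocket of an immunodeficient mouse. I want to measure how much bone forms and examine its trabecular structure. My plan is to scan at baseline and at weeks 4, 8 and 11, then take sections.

Keep those dates. Mineral formed in culture can vanish after about five weeks under the skin when a gel is implanted without an osteoinductive factor. Yours receive BMP-2 at surgery, so you can expect bone to form and last through week 11, and a late endpoint suits trabecular measurements.

Use the same threshold and a hydroxyapatite phantom at every session. Multiply mineralized volume by mean mineral density, and compare each implant with its own baseline. At week 11, measure trabecular structure and confirm bone in your sections.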